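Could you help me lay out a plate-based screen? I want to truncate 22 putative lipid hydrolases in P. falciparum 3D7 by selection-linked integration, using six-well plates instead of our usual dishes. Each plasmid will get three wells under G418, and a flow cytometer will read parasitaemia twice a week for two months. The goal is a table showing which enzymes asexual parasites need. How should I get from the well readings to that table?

Your three wells share one plasmid and one target locus, so they can all stay empty even when the gene is dispensable. A cytometer cannot tell why nothing grew. If few of your hydrolases are essential, dispensable ones may supply most of the empty wells.

Give the table three categories, and include a known dispensable target to check the procedure.

Where parasites return, confirm integration, truncation ahead of the catalytic region and absence of the wild-type locus. Enter those genes as dispensable.

Where none return, enter "undetermined (no integrants recovered)". Search for a verified knockout of each, and move the unresolved genes into a DiCre line with the catalytic region flanked by loxP sites. If DiCre is stably expressed, give synchronous rings 100 nM rapamycin for 3 hours, with DMSO in matched wells. Confirm excision by PCR, check protein loss where detectable, and use your cytometer to follow four cycles.

Enter a gene as essential only if that verified inactivation stops proliferation, preferably in independent clones.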